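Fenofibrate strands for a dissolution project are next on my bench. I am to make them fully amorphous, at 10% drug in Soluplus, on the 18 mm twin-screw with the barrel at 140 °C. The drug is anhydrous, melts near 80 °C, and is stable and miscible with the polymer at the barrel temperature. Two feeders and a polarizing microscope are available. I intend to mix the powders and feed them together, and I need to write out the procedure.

Is there any reason to use the second feeder? It matters when I am relying on a hydrate to disperse far below the drug's melting point. Carbamazepine dihydrate does that when kneaded into molten Soluplus and vitamin E succinate, and people who run it find that the benefit vanishes if the powders go in together.

Here the barrel is about 60 degrees above the drug's melting point. Fenofibrate will be a liquid that mixes with the polymer without degrading, and melting removes crystals whatever their size or order. There is no hydrate advantage to protect. A separate feed would just give me another rate to calibrate, so the ordinary procedure stands.

1. I'll sieve both powders to break up lumps, then weigh 20 g of fenofibrate and 180 g of Soluplus.
2. I'll dilute the drug with polymer in stages and tumble the mixture until it is uniform.
3. I'll fit our usual conveying and kneading screw, keep the feed throat cool so that the powder doesn't stick, and let the working zones and die settle at 140 °C.
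4. I'll calibrate one feeder with the blend and start at 6 g/min and 200 rpm, watching torque and die pressure.
5. I'll discard the start-up material, collect strand once the torque is steady, and cool it promptly.
6. I'll examine thin pieces from early, middle and late in the run between crossed polarizers, because a strand can look clear and still contain crystals.
7. I'll confirm drug content and purity by HPLC, then seal the strands with desiccant. I'll look at them again just before dissolution testing, since crystals can grow during storage.

Once the routine checks pass, I'll hand the strands over. The batch sheet will specify a single preblend, fed through the main hopper and extruded at 140 °C.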